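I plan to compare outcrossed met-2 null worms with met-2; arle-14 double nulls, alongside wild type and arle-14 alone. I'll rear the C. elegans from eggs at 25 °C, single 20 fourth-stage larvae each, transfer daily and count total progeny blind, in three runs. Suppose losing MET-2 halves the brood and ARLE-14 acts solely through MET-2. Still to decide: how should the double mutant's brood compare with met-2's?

Let's draw the pathway first: ARLE-14 acts on MET-2, and MET-2 supports fertility. Once we delete MET-2, ARLE-14 has nothing left to work through, so removing it too should cost nothing further.

Now we check whether the handling could break that logic. The agar, bacterial food, picking and daily transfers are shared by all strains, and none offers an obvious route to harming the double specifically. Transfers mainly keep us from confusing generations.

The incubator deserves more thought, since 25 °C might provoke a heat shock response that lowers fertility by itself. It is the warm end of the normal culture range, and wild-type broods are smaller there than at 20 °C, but strong heat shock generally takes about 30 °C or more. Our wild type measures that baseline cost. Warmth may also aggravate the met-2 defect, but that is already included in the halving, and the double shares it. To change our answer, heat would have to expose a MET-2-independent job for ARLE-14, which we have assumed does not exist.

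We should also consider strain history, because met-2 fertility can decline over generations, especially in the warm. A long-established homozygous line could differ from a freshly made double for that reason alone. Outcrossing and shifting to 25 °C only as eggs should keep this small, provided we use parents that have been homozygous for similar numbers of generations.

So we expect the double's brood to be about the same as met-2's, roughly half of wild type. If wild type gives an illustrative 200 progeny, both should give about 100. The arle-14 single should fall somewhere between those values, depending on how much MET-2 needs its partner. A double reproducibly below met-2, with histories matched, would argue against ARLE-14 acting solely through MET-2.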